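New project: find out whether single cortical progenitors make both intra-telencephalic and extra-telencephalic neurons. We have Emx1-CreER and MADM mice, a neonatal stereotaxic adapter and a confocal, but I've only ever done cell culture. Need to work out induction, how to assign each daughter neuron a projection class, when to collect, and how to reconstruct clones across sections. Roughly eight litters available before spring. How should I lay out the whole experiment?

I'd induce sparse clones at E12.5, trace IT neurons from the corpus callosum at P5, and collect at P10. Before pruning, IT neurons broadly have callosal axons and ET neurons almost never do, whereas pontine tracing misses corticothalamic cells.

Use two litters to practice injections and titrate tamoxifen, starting around 1 to 2 mg per dam and aiming for one clone per hemisphere or fewer. Have foster mothers ready, since tamoxifen often necessitates cesarean delivery.

In the remaining six, saturate the tract with 0.5% CTB-647, because MADM occupies green and red. Slowly inject about 460 nl each at 1.0 and 1.4 mm behind bregma, 0.5 mm lateral and 1.05 to 1.35 mm deep. Analyze the opposite S1, rejecting brains unless most upper-layer neurons label. Cut serial 80 µm sections, keep them ordered, image every MADM cell, and align by landmarks.

Tracer-negative deep neurons are only presumptive ET, since filling can be incomplete. Check axon trajectory and restain for CTIP2 and TLE4 or FOXP2, leaving doubtful cells unassigned. Score red/green clones, where a small deep subclone or larger sibling lineage may supply either class.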